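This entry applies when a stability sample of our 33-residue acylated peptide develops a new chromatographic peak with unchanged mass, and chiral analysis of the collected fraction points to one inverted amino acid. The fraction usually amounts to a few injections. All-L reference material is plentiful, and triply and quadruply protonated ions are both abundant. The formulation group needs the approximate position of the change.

1. Select 4+, and verify it with a known central epimer when available. Do not choose 3+ for its less mobile protons or its complete ladder, because it can fragment thoroughly without disclosing the site.
2. Begin higher-energy collisional dissociation at 20% normalised energy. Adjust for epimer contrast, which fades towards 40%.
3. Record about twenty spectra each of fraction and reference with identical settings, so that scatter can be estimated.
4. Identify b and y ions within 10 ppm, without merging charges. Divide each by the summed matched signal to cancel loading differences.
5. Subtract reference from fraction for each y²⁺ ion, as this series carries the clearest marker, and t-test the result. Separate reference runs must agree, or drift could mislead you.
6. Plot the differences and locate the largest significant increase, y(n). Report about three residues covering 32 − n and 33 − n, because the favoured cleavage falls one or two bonds after the inversion.
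7. Record flat profiles as unresolved, since near-terminal sites and all-L carryover can obscure the change. Confirm positive assignments synthetically, as the rule is not broadly validated.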